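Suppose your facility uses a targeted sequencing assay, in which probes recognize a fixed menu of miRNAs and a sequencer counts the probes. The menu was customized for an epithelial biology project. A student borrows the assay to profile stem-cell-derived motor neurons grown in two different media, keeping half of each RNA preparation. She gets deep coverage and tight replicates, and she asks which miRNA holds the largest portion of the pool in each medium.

Before reading her top row, ask what ought to be in a neuron. miR-124 should come to mind. Is it on the menu, and does it give a signal? Any probe panel can have a hole. The nCounter human v1 assay can miss miR-124 in neurons dominated by it, although that evidence is narrow and says nothing about her probes. She can test hers with synthetic RNA.

Deeper sequencing cannot count a molecule that has no working probe, and its absence enlarges everything else's portion. She should take the expected but unseen miRNAs to qPCR, together with two or more anchors that both methods quantify well and whose fold changes agree.

Now, each cycle of head start means roughly twice the material. So, within each preparation, target counts equal normalized anchor counts × 2^(Cq of anchor − Cq of target). For anything abundant that was missed, she enters the average over anchors, flags it as qPCR-derived and recalculates every portion.

Unequal probe or reverse-transcription efficiencies make this approximate. She should state how far the anchors disagree and whether each picks the same leader.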